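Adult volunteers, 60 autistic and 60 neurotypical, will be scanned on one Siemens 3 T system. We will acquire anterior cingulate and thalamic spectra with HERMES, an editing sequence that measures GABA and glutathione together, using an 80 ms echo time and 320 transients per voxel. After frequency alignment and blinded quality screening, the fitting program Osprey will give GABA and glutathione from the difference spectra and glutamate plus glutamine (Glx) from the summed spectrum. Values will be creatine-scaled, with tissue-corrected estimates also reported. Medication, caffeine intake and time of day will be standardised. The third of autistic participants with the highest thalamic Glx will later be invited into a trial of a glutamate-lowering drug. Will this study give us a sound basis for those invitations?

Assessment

The invitations depend on ranking individuals by thalamic Glx, which asks more of a measurement than comparing two groups of sixty. Scanner differences cannot disturb that ranking, since we use one system, and standardising medication, caffeine and timing limits daily variation. Creatine scaling could make someone with low creatine look high in Glx, but the tissue-corrected estimates should expose that.

The acquisition itself is harder to dismiss. HERMES is timed for GABA and glutathione. By 80 ms, the coupled glutamate and glutamine resonances have partly dephased, and relaxation has removed more signal. The GABA editing pulse at 1.9 ppm also touches their protons near 2.1 ppm, so frequency drift changes their contribution to the sum in a way that later alignment cannot undo. In the thalamus, iron broadens the lines and depth reduces sensitivity, making the remaining signal harder to separate from its neighbours and the baseline. Averaging 320 transients reduces random noise but leaves these person-specific biases, so a spectrum could pass screening and still give a misleading value, though labs report mixed results on how dependable summed-spectrum Glx is.

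Would that be enough to reorder people? If true Glx varies between participants by about ten percent, and measurement error is similar, only half the observed variance is real. Measured and true values would then correlate at about 0.7, and roughly seven of our twenty invitees would not belong in the top third. Those figures are illustrative, but nothing in the design would tell us whether we were doing better or worse. Some people could receive a drug on the strength of a fitting error.

We are therefore fairly confident that the summed spectrum alone is too uncertain a basis for invitations. We should keep HERMES for GABA and glutathione, and add a short-echo thalamic acquisition, such as PRESS at about 30 ms with a water reference, as the selection measure. Repeating that scan on another day in a subset would show whether the ranking holds before anyone is invited.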